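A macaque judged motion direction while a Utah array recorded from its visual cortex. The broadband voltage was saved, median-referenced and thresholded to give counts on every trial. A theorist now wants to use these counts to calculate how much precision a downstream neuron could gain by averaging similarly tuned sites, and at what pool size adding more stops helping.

Averaging n sites with variance v and correlation r gives variance v[1 + (n − 1)r]/n. The pool is therefore worth at most 1/r independent sites.

Each voltage, however, contains spikes plus background, and locally shared background survives median referencing. It can trigger simultaneous, normal-looking crossings. If these form a fraction c of Poisson-like counts, they contribute covariance cv, giving r ≈ c + (1 − c)r_true. With c and r_true both 0.10, the ceiling roughly halves.

The remedy must precede thresholding. Background with covariance C = EΛEᵀ is decorrelated by W = E(Λ + εI)^(−1/2)Eᵀ, because WCWᵀ ≈ I for a small stabilizing ε.

Compute W from the 300 Hz high-passed, median-subtracted voltage X. Since C should describe only background, exclude events beyond 3σ in WX, re-estimate C from X and rebuild W. Whiten all of X and detect negative crossings, starting at 6σ and rejecting deflections beyond 20σ.

Empirical support is limited, so verify that coincidences within ±0.5 ms approach chance (partner rate × 1 ms) while rates hold. Then calculate the ceiling.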